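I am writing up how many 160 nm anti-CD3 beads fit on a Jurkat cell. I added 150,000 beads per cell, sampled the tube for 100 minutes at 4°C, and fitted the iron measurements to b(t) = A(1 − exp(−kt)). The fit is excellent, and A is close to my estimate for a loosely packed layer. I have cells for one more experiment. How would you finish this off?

Spend those cells finding out whether fresh beads push the load above A. Such fits can fall two- to threefold short of capacity, perhaps because the few strongly binding beads are exhausted early. Your packing estimate cannot settle this, since plausible radii and packing fractions change it severalfold.

1. Prepare five samples of a million cells in 100 µL of chilled PBS containing BSA, at your current bead dose.
2. Give them half an hour at 4°C, flicking gently every 10 minutes.
3. Spin at 300 × g for 10 minutes and exchange the supernatant for a new bead suspension, so that the samples receive one, two, three, four and five incubations.
4. Wash each finished sample twice and measure iron using cell-containing bead standards.

Include a CD3-negative line throughout, because background grows with each exposure. The advantage over one large dose is not firmly established, so add a tube given the whole dose and time at once.

Publish the value where successive samples agree as capacity, and describe A as the apparent plateau at 150,000 beads per cell.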